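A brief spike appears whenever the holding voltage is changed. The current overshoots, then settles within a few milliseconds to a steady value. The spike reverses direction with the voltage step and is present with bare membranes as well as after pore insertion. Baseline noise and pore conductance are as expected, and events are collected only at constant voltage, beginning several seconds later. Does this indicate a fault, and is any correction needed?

No, this is the normal capacitive transient, and your measurements need no correction.

The bilayer is a thin insulator between two conducting solutions, so it acts as a capacitor. Each voltage change briefly draws current to charge it, with the settling time set by the resistance of the electrodes and solution, the amplifier and the filter. That is why the spike follows the direction of the step and appears without a pore. It is over in milliseconds, long before you begin collecting events.

You can carry on as you are, with a few points in mind:

- If you later analyse recordings containing voltage steps, including reversals to clear a blockage, exclude about 50 ms after each so the spikes are not counted as events.
- Capacitance compensation is only worth adjusting if you need data immediately after a step, or if the spike saturates the amplifier and delays recovery.
- The spike offers a handy membrane check. Provided it is unclipped and uncompensated, its area above the steady current divided by the voltage step gives the total capacitance. A marked fall during a session suggests that the bilayer has thickened or shrunk.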